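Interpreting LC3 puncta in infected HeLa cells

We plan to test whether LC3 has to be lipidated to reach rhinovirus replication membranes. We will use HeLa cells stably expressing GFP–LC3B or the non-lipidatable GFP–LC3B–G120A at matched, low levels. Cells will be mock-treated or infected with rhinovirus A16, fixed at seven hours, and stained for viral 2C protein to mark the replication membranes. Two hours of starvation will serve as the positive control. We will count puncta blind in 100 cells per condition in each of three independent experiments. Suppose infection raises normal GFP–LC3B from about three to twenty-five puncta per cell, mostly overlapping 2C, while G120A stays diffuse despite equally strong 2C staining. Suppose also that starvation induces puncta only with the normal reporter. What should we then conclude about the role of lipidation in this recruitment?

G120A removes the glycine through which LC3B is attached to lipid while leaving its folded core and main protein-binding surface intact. However, the mutation blocks lipidation only of the reporter. Your question is whether LC3 can reach these membranes without lipid, and so far you would have tested that only with lipidated endogenous LC3 present. A form anchored in the membrane could well beat a soluble one to the same binding partners. The risk is that G120A stays diffuse because it is outcompeted, even though it could be recruited on its own. Blind counting, replication and the starvation control make the difference between reporters credible, but they cannot separate these explanations.

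I would therefore repeat the comparison in ATG5 knockout HeLa cells, verified to make no LC3-II, and count puncta at 2C sites against the knockout's own mock background. Recruitment of both reporters there would show that lipid attachment is unnecessary. Loss of recruitment despite normal 2C staining would support your hypothesis.

Until then, report that the normal reporter is recruited and G120A is not when endogenous lipidation is intact. Whether recruitment requires lipidation remains open.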